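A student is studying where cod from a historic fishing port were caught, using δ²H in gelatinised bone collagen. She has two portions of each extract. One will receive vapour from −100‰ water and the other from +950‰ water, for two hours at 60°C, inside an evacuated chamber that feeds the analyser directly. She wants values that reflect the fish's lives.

Question 1. How different should the two portions be?

They should differ by around 60–65‰. Online treatment at this temperature and duration exchanges approximately 6% of collagen hydrogen (roughly 5–10%), and 0.06 × 1050‰ is 63‰. Such a gap does not call for longer equilibration.

Question 2. Could she instead take the widely quoted 17–25% and reduce it for her mild conditions?

No. That range is three to four times the likely value, so even half is too much. It rests chiefly on offline techniques, in which samples can regain moisture. This is a possible cause of the discrepancy, though not an established one.

Question 3. How should she obtain and check her final values?

For each fish, she calculates f = (δheavy portion − δlight portion) / (1050α), declaring her fractionation factor α. The exchanged hydrogen has the value E = α(δwater + 1000) − 1000, and her answer is (δtotal − fE) / (1 − f). Because laboratories disagree, she should verify the expected 6% on early samples, run alongside keratin standards and caffeine, which should show no exchange.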